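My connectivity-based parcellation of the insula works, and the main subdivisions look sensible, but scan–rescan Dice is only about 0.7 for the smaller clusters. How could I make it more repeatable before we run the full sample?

I'd use a group parcellation as a prior for each individual, because noisy boundary voxels are probably what is holding you back. A Dice of 0.7 is already respectable for small clusters, where a one-voxel shift costs a lot, so expect a modest gain.

First, find where the variability enters. Repeat the clustering on one connectivity matrix, then repeat tracking on one scan with a new random seed, and compare both with your scan-rescan result.

- If clustering alone varies, use 100 or more k-means restarts, or take a consensus across resampled runs. Match labels with the Hungarian algorithm before calculating Dice.
- If retracking changes the result, increase sampling to around 10,000 streamlines per seed voxel. Log-transform the counts and pool targets into a few hundred parcels, so that sparse, noisy connections matter less.
- If only the rescan differs, check alignment and the seed mask. Define the insula once on a within-subject T1 template, and seed at the grey-white boundary, avoiding spill into the claustrum and external capsule. Light smoothing of the profiles along the surface, around 3 to 4 mm FWHM, also helps.

For the prior, build a consensus from your pilot subjects, then assign each person's voxels to the best-matching group connectivity profile, with a mild preference for agreeing with their neighbours. Build it without the subject being tested, or the Dice will be inflated.

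Also compare solutions from two to about six clusters. If the small ones keep splitting differently, merge them or use probabilistic membership. Insular connectivity changes fairly gradually, so a continuous gradient may describe it better than additional borders.

Before freezing the pipeline, confirm on held-out pairs that within-person Dice still exceeds between-person Dice, since a strong prior can raise repeatability just by making everyone look alike. Report boundary distance in millimetres too. If disagreement is only about one voxel, I'd go ahead with the full sample and use the cluster cores for downstream measurements.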